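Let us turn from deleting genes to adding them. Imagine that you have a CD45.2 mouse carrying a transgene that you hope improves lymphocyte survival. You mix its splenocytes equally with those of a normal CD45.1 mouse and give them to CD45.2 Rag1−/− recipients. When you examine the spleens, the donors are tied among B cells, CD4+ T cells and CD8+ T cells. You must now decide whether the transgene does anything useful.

Before you give up, ask how the race would have ended without the transgene. In these animals, an unmodified CD45.1 donor can beat an unmodified CD45.2 donor by a factor of two to ten among CD8+ cells, yet draw in both other lineages. That handicap makes a harmless knockout look defective, and it could make your successful transgene look useless. Looking at B cells or CD4+ cells will never expose it.

You expose it by racing nontransgenic CD45.2 littermate cells against the same competitors, in every experiment, with the same kind of host, sex, dose and duration. Take each recipient's CD45.2-to-CD45.1 ratio for a lineage, divide by what went in, and convert to log2. Now subtract the nontransgenic mean from the transgenic mean, and put a confidence interval on it. If your controls averaged minus two, your tie at zero would imply a fourfold benefit, assuming the effects multiply.

We do not know what causes this handicap, and it has been examined under few conditions. Let your own controls supply the number.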